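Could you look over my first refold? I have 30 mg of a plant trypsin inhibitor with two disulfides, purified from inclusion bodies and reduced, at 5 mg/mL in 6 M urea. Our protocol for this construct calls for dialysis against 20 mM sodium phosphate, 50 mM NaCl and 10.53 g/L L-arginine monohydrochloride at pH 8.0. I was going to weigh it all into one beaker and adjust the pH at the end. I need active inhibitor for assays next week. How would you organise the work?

Your one-beaker preparation is fine. The thing I check in such recipes is the form of arginine. Free base pushes 20 mM phosphate up by two pH units or more, and because that shift may help keep a folding protein dissolved, it deserves a test before anyone titrates it away. Your protocol uses the monohydrochloride, which does not make the buffer alkaline. You can therefore take pH 8.0 as the working value, with no need for an extra untitrated bath.

1. Dissolve all three components in about nine-tenths of the final volume. Chill, adjust to pH 8.0 and top up. You may need a little NaOH.
2. Use fresh urea to make dilution buffers. With your 6 mL of protein stirring on ice, drip in 6 mL of buffer containing 2 M urea, then 12 mL containing 1 M, and then 24 mL containing 1 M. This brings the urea down gradually to 1.75 M.
3. Add 24 mL of urea-free buffer containing 0.2 M arginine monohydrochloride, also at pH 8.0. You will have 72 mL at about 0.4 mg/mL, which is below a sensible ceiling of 0.5 mg/mL.
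4. Dialyse in the cold room for around 16 hours. Replace the bath and continue for another 6–12 hours.
5. Read the turbidity at 340 nm, centrifuge, and measure the protein left in solution. Run a non-reducing gel to see whether any chains have become linked by disulfides.
6. Assay trypsin inhibition alongside a blank containing dialysis buffer. Report the total inhibitory activity as your yield, because a clear solution does not prove correct folding.
7. Move a small sample into your storage buffer, and exchange the remainder once you know it stays soluble and active.

Keep to whatever redox conditions your protocol specifies. If you are considering glutathione as an extra, try it on a separate aliquot first.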